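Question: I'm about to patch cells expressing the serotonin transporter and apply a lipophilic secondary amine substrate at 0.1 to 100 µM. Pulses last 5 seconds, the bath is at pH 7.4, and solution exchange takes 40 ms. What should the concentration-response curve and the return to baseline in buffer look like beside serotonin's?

Best answer: Perfusion speed is the usual concern, but 40 ms is ample for serotonin's decay, whose time constant is about a third of a second. What your perfusion cannot rinse is the cytoplasm. A membrane-permeant ligand collects there, reaches its target from behind, and trickles out when the external supply stops.

Your amine can thus inhibit the transporter during the pulse and reactivate it afterwards. You may get a low, bell-shaped curve and a lingering or rebounding current, easily mistaken for partial activity and slow dissociation. Some labs see this and others don't, so verify it on your rig.

Start at pH 5.5 for both substrates, which reduces the permeant neutral form about 80-fold. A remaining downturn suggests continued accumulation. Even with a clean plateau, don't trust a slow tail in buffer. Go from five to ten times Km straight into 100 µM cocaine at pH 5.5, which catches transporters as they face outward again. Do likewise with serotonin. If rebinding accounts for all the slowness, both should decay at about 3 s⁻¹.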